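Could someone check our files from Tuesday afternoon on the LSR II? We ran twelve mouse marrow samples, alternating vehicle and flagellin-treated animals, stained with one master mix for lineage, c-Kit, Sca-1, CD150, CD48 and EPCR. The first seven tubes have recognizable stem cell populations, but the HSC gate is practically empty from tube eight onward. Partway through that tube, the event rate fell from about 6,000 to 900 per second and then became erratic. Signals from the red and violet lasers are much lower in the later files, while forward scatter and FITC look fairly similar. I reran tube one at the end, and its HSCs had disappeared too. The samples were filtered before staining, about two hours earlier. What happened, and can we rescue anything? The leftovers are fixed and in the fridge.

This sounds like a fluidics fault during tube eight, most likely a partial clog, and your fixed leftovers have a good chance of rescuing the experiment. I haven't seen the files, but tube one failing on the rerun argues strongly against flagellin or staining.

Disturbed flow changes the travel time between lasers, so red and violet signals miss their timing windows while scatter and FITC, read from the blue trigger laser, survive. Marrow can readily clump again in two hours. Air in the sheath filter or flow cell, or lost sheath pressure, can do the same thing.

I would proceed in this order:

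- Plot a red and a violet channel against time. Keep tubes one to seven if stable, plus the start of tube eight if it has enough events. Later data cannot be repaired by compensation or moving gates, because the signal was never recorded.

- Tell the core staff, then check the sheath level and tank seal, bleed the filter, and prime twice with no tube loaded. Recovery at this point suggests air or pressure. Otherwise, run 10% bleach and then water for ten minutes each.

- Run CS&T beads to confirm laser delays and sensitivity. If they still fail, use another cytometer and request service rather than adjusting delays around a blockage.

- Refilter the leftovers through 35 to 40 µm mesh immediately before loading, and run them as soon as possible, since tandem dyes deteriorate after fixation. If they are still in fixative, wash them into staining buffer now.

- Start with tube one. If its HSCs return, rerun all twelve with identically fixed compensation controls, and analyze these separately from Tuesday's files.

If the leftovers fail, the first seven files still give you a preliminary comparison of four mice against three. In either analysis, count HSCs as LSK CD150⁺ CD48⁻ and report EPCR separately within that gate. EPCR drops on HSCs within hours of LPS and might do so after flagellin, so requiring it could make marker loss look like cell loss. Flagellin can also raise Sca-1 and pull progenitors into the LSK gate, so overlay Sca-1 between groups and, if it shifts, compare counts with and without it.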